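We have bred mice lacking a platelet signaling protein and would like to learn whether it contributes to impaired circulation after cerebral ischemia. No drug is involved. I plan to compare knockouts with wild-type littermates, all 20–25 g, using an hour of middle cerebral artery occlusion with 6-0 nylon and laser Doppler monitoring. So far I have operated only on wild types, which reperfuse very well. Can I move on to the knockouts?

Switch to collagen-coated filaments and validate them in wild types before using your knockouts. Nylon alone causes a largely mechanical blockage that ends on removal. Deleting a prothrombotic protein can hardly improve on near-complete reperfusion, so you might wrongly dismiss its role.

Blunt 20 mm lengths with heat, then mark and disinfect them. Build up about 5 µg of platelet-activating fibrillar collagen on each insertion end by repeated dipping in a 1 mg/ml suspension and air-drying. A microbalance should show twenty filaments gaining about 100 µg together. Keep them dry and omit heparin.

Run these alongside uncoated filaments with matching tips. Normalize each trace to its preocclusion baseline, confirm a fall below 20%, withdraw after 60 minutes, and watch for another 60. You are hoping for recovery to only about a third of baseline, but the approach has limited validation, so rely on your own traces.

If the deficit persists, use that variance to size the genotype comparison. Discard failed occlusions and perforations, while keeping animals whose only problem is weak reflow.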